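When a sample carries other material into a sensitive process, its response may understate what is there. Peptides prepared for mass spectrometry illustrate this. A routine cleanup can let polymers and detergents through, and these hinder formation of the ions that the instrument detects. That is probably one reason why fewer peptides are identified than after a cleanup that removes them.

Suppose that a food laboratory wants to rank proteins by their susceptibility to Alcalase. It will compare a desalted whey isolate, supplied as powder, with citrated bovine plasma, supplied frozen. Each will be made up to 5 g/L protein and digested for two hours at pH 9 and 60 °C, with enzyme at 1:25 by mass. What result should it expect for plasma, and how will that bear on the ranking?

The two materials differ in purity as well as identity. In any such contest, the cruder entrant may be penalised for its impurities. Plasma's small solutes take the place of the polymers, and measured cleavage that of the ion signal, although no shared chemistry is implied. Plasma should give about 13% hydrolysis, roughly a third below what its proteins can reach. The isolate bears no such handicap, so the order could even be reversed.

A loading as low as 5 g/L does not free plasma from this suppression. Before ranking, dialyse it cold against distilled water through a membrane of about 14 kDa, with changes until conductivity settles near 1 µS/cm. Determine protein afresh, and use that figure for the dilution, the enzyme dose and the hydrolysis calculation. The value to enter in the ranking should then be close to 19%.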